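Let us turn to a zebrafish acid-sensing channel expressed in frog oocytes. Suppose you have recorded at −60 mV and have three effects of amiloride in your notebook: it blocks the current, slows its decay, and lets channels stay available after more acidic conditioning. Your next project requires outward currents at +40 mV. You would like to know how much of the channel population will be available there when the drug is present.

Notice that this gating modifier is also a positively charged pore blocker. Depolarization weakens its block and may take a gating effect with it. In ASIC3, amiloride's shift of steady-state desensitization nearly vanishes at positive voltage, yet the decay stays slow. Your fish channel may differ, so measure availability against conditioning pH, with and without drug, at both voltages, and compare the midpoint shifts. Test block and decay separately. Could an extracellular mutation that erases the shift spare you this work? No, because it might disturb desensitization while leaving binding intact.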